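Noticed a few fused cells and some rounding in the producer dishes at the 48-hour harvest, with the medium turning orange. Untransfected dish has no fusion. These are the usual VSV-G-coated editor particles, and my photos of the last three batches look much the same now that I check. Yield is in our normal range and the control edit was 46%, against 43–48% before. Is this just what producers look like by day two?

Yes, this is normal for day two. VSV-G is fusogenic and somewhat toxic, so a few fused cells and some rounding are expected, which fits with your untransfected dish showing no fusion. The orange medium reflects ordinary acidification by a dense culture.

With matching photos, normal yield and 46% editing, there is nothing to fix, so use the batch as usual. Keep those photos with the yield and editing figures as your reference. I would only investigate if a future batch showed widespread detachment well before harvest, cloudy medium or a clear drop in potency.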